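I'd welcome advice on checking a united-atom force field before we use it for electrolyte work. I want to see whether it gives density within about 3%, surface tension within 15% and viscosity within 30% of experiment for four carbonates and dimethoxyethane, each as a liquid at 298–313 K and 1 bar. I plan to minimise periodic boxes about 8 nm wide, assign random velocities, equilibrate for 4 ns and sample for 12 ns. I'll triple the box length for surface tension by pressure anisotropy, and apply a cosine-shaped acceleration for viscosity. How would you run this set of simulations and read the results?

Building and minimising the boxes also selects molecular conformations. Dimethoxyethane should rearrange within 4 ns, but linear carbonates have ester rotation barriers of roughly 35–45 kJ/mol and can retain their starting conformers throughout the run. A large accidental population of the much more polar cis–trans form could distort all three properties. Starting from the dominant cis–cis form and checking dihedrals after minimisation leaves only a small missing population, unlikely to exceed these tolerances, although it would matter for later permittivity work.

Lengthening the box creates surfaces, where the usual bulk dispersion correction no longer applies. Truncation can remove roughly 10–25% of the surface tension, enough to change the verdict. Lennard-Jones PME or a slab-specific tail correction deals with this. Evaporation into the gap should be negligible, even for dimethoxyethane.

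The cosine acceleration also heats and shears the liquid. In an 8 nm box, 0.005 nm/ps² gives velocity amplitudes of roughly 3–20 m/s, well below thermal speeds. Shear thinning should be modest against a 30% tolerance, and agreement between two or three amplitudes would confirm that. The thermostat should exclude the imposed flow.

The plan is suitable. Equilibrate and measure density at 1 bar using the force field's intended cutoffs and particle-mesh Ewald electrostatics, running ethylene carbonate, if included, at 313 K because it melts near 309 K. Extend only z, without scaling coordinates, re-equilibrate at fixed volume, and calculate surface tension as (Lz/2)[Pzz − (Pxx + Pyy)/2]. Obtain viscosity in the bulk box as Aρ/(Vk²), where A is the acceleration amplitude, V the steady velocity amplitude and k = 2π/Lz. Compare each liquid with experiment at the same temperature, extending runs whose uncertainty straddles a limit. Clear misses can then be attributed to the force field, while passes validate the neat solvents and leave ion–solvent interactions to be tested.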